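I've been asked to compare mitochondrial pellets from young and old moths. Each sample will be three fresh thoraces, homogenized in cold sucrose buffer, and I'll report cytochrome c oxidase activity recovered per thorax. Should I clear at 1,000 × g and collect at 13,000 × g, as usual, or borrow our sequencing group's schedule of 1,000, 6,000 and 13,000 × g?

Either way, I'm naming a pellet from its sedimentation alone, and unlike things can agree in any one property. In X-ray spectra of two-iron enzymes, for instance, open and distorted closed cores can give equally intense peaks.

Overlap is likely here too. Much moth thorax nuclear DNA survives 1,000 × g, probably in small or broken nuclei, leaving a 6,000 × g pellet no richer in mitochondrial DNA than the tissue. That's why people sequencing it discard that pellet and spin the supernatant.

But to mislead me, nuclear material must contribute to my signal or my denominator. It has no cytochrome c oxidase activity, and I'm dividing by the number of thoraces, so it changes neither. I'll clear at 1,000 × g, collect at 13,000 × g and assay that pellet.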